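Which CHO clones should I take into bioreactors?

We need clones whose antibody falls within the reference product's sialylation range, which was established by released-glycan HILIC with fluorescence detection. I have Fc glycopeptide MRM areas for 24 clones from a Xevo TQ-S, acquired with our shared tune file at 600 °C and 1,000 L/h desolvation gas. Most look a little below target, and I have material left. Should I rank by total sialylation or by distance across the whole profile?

Hold off on either ranking, because your source may be removing sialic acid. That would make an on-target clone look low and an oversialylated clone look ideal.

Reinject a digest under conditions that separate a sialylated glycopeptide from its native counterpart with one fewer sialic acid. Integrate both channels at the sialylated peak's retention time, then divide the smaller form's area by their sum. This fraction tracks in-source fragmentation.

On a TQ-S, turning down the cone or offset may leave that fraction untouched, since the damage can happen as the spray dries. Run a factorial design with replicated center points on desolvation temperature, desolvation gas and the weaker factor, capillary voltage. Extend it down to about 350 °C, 400 L/h and 3 kV. Pick the lowest fragmentation that leaves enough parent signal, then rerun the clones. There is no general bias figure you could apply to your old data.

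Since your target comes from HILIC, also measure a reference sample both ways. Multiply each glycoform's area by its HILIC-to-MRM fraction ratio, renormalize, and confirm agreement on separate samples. Then select clones within the sialylation range, using the whole profile to break ties.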